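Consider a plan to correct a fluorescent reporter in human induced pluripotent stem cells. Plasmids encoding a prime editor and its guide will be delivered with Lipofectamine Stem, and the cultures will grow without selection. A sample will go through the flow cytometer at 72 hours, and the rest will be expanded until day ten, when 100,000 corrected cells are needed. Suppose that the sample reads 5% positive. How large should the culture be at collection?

A reading of this kind arises in two stages. Some cells take up the plasmids, and some of those go on to correct the reporter and fluoresce. Their descendants inherit the correction, so the percentage carries forward as long as they keep up with their neighbors.

That condition fails in unselected HEK293 reporter cells after transient transfection, particularly with polyethylenimine (PEI). Their edited fraction drops considerably after 72 hours, although corrected cells grow normally once sorted and recovered. Work in that system calls for a harvest-day measurement and a gentler reagent, or for an integrated, selectable editor driven by the CAG promoter.

The present plan, however, uses induced pluripotent stem cells and Lipofectamine Stem. With this combination the decline is absent, and the early reading is a reasonable guide to the later culture. The ordinary calculation applies.

1. At 72 hours, dissociate a sample from each replicate culture and gate on live, single cells.
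2. Set the fluorescence threshold with untransfected reporter cells, so that background is not counted as correction.
3. Divide the positive count by the live, single-cell count and average across replicates. In this example the fraction is 0.05.
4. Divide the number of corrected cells required by that fraction. Here, 100,000 / 0.05 gives two million cells in total.
5. If the corrected cells must be purified, divide again by the proportion normally recovered from the sorter.
6. Use the line's usual expansion rate to choose enough wells to reach that total on schedule.

There is no reason to discount the fraction for the extra week of growth or to change the delivery method. Plan on about 5% corrected cells, and grow two million cells by day ten, plus the customary allowance for handling.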